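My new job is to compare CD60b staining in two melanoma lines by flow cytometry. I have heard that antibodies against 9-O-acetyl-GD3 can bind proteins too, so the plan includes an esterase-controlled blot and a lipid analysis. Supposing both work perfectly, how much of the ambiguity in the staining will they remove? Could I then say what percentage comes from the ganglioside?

I can't promise a percentage. These checks can establish that the lipid is there and reveal proteins that could contribute, but the split stays unknown.

The protein binding is known from human pre-B leukemia blots, where one of many bands lies near 100 kDa and contains nucleolin. Similar O-acetylated sugars are the likely reason. For melanoma, that gives me grounds to check.

The lipid work matters most, since any statement about the ganglioside depends on it. I'll extract lipids from each line, leaving out alkaline treatment because it strips O-acetyl groups. I'll try thin-layer separation and antibody overlay first, with a standard alongside. The antibody is still suitable among separated lipids, and mass spectrometry is an alternative.

For the proteins, I'll run each lysate on a gel, transfer it and cut replicate strips. I'll treat them with active or inactive 9-O-acetylesterase, then probe with my staining antibody, including an isotype control. On companion strips, esterase-inactive hemagglutinin-esterase Fc will tell me whether the acetyl groups really came off.

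A band that vanishes only with active enzyme is an O-acetylated protein that could add to my fluorescence. One that persists, or appears with the isotype, reflects other binding or background. A blank blot would make a protein contribution less likely.

What remains after all that? A band shows binding to denatured material, which doesn't tell me how much that protein binds on a living cell. Likewise, a strong overlay signal doesn't tell me how much of the surface staining belongs to the lipid. Dividing one intensity by the other would mean nothing.

I'll run both checks, report the comparison as CD60b antibody reactivity, and add a separate statement that the ganglioside is present for each line whose extract confirms it.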